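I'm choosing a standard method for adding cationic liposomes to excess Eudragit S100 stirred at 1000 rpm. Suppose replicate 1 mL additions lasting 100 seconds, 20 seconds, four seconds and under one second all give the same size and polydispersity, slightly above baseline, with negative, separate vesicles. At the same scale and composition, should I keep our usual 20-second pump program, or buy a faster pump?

A flat response to rate can mislead when particles reverse their charge on entering a mixture. With S100, early negative vesicles probably stick to later positive ones, and a set of slow additions can agree simply because each aggregates as much as the next.

For that to explain your agreement, though, every addition would have to be slow, and the products would have to be clustered. Your series includes the whole milliliter in under a second, which is effectively a bolus into vigorously stirred excess polymer. In your scenario it brings no improvement, and the vesicles stay separate. You would have good grounds to call rate unimportant for this formulation, and no lingering aggregation to justify testing lower and higher polymer concentrations. Keep the 20-second program.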